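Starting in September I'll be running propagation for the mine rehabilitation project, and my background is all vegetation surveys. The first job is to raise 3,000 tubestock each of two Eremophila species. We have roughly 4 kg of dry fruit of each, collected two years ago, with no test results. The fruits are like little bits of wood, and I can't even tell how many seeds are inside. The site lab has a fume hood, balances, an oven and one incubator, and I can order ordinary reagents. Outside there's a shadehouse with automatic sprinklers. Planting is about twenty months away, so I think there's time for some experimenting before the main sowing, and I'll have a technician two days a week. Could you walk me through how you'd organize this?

I'd count the live seed first, then run germination trials with cuttings alongside, because Eremophila often has empty fruits and stubborn dormancy.

In September, weigh 100 fruits per species and crack them gently in a vice. Count the plump white seeds and scale up to 4 kg. Check viability on about 30 by soaking overnight, nicking, and leaving them in 1% tetrazolium at 30°C in darkness for 24 to 48 hours. Live embryos stain red. At 30% germination and 80% survival, you need 12,500 live seeds per species, so arrange more collecting if you're short.

Over months two to five, compare whole fruits, cracked fruits and extracted seeds, each soaked for 24 hours in water, gibberellic acid (GA3, 500 mg/L), smoke water at the label rate, or both. Use four dishes of 20 per treatment, fewer if extraction is slow. Incubate on moist paper at your rainy season's soil temperature, roughly 15 to 20°C for winter rain or 25 to 30°C for summer rain. Count weekly for eight weeks. My bet is extracted seed with GA3, but time the extraction, since labour may decide it. If live seeds sit still, nick their coats. I'd skip acid, which is hazardous and unreliable on these fruits.

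Meanwhile, take 200 cuttings per species from at least 20 local plants, with any necessary permits. Use firm 8 cm tips, 3,000 ppm IBA rooting gel and a perlite-rich mix under a vented cover. Allow six to twelve weeks.

In months six to eight, pilot the best methods in 200 tubes per species, potting seeds as their roots appear. Use free-draining native mix and turn the sprinklers down, as Eremophila rots easily. If you'd rather sow fruits straight into tubes, also compare untreated, cracked, GA3 alone, and cracked plus GA3 with and without smoke there, about 70 fruits each, even if some lost in dishes. Rankings can reverse under sprinklers, possibly because GA3 washes out before it gets through an intact woody wall. Choose on surviving plants per hour worked, switching to cuttings if seed disappoints.

Start production around months ten to twelve, earlier if growth was slow, aiming for 3,600 of each. Keep the last six weeks for hardening in full sun.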